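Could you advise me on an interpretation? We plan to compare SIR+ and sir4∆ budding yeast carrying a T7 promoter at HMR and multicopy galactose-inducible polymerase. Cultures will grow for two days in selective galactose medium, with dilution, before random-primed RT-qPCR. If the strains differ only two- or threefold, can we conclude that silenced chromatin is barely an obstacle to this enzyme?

No, because you would be looking just once, two days after the trigger. An effect can be large at first and wear away while the experiment continues, so its final size says little about its initial one. Gels of bone precursor cells, mineralized in culture and implanted under mouse skin without a bone-inducing factor, can show mineral for about three weeks and then lose it. A late scan suggests that there was never any.

What wears away in your cultures is the protection in SIR+ cells. The reason is unproven, though abundant polymerase may slip in during brief openings over many generations. You would describe long-term escape and mistake it for the absence of a barrier.

Silenced HMR actually blocks T7 polymerase strongly at first. Expect repression of a couple of hundredfold two hours after induction, in the same strains that give your small ratio in continuous galactose. Keep them away from galactose until the day, grow them in 2% raffinose to OD600 0.7, and take a baseline sample. Then add galactose to 2% and collect at 0.5, 1, 2, 4 and 8 hours. Judge the barrier at about two hours, and state that time beside the ratio.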